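Conditions tuned on a sensitive target can hide a less sensitive one. For example, researchers estimate one subunit's share of proteasome activity by blocking it with an inhibitor. The smallest dose that stops a sensitive proteasome subtype leaves another partly running, so some of the subunit's contribution goes unrecorded. The calibration has to suit the hardest target.

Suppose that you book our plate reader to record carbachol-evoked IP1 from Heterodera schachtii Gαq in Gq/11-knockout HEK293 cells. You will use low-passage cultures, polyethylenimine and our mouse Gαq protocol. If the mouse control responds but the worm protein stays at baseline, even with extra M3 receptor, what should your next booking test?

Our protocol was tuned on the sensitive target, mouse Gαq, so a functional worm protein could be recorded as inactive. Unlike the inhibitor example, raising one input may not help. Nematode Gαq can need extra M3 and the chaperone RIC-8A together, although each is ineffective separately. The reason is unproven.

Please keep the receptor in your next attempt. For 2.8 million cells, combine 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector with 24 µg polyethylenimine. Success varies between laboratories, so confirm it against single additions and matched controls lacking Gαq, titrating carbachol up to 100 µM at 48 hours. For new nematode constructs, include both helpers in the first pilot.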